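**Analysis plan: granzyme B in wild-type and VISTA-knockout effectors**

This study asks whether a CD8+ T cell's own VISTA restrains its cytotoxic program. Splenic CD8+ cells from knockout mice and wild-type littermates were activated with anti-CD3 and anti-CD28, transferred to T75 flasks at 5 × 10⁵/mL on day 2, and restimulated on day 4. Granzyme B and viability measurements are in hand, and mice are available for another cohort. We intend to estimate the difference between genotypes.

The transfer at 5 × 10⁵/mL determines how these data can be read. Mouse CD8+ blasts lose surface VISTA within 24 hours of seeding below roughly 3 × 10⁶/mL, although dense cultures retain it for at least 72 hours. Both genotypes may therefore have lacked surface VISTA at restimulation. We will treat any null result from the existing cohort as inconclusive and base the primary analysis on new cultures.

1. **Calibration.** Because the threshold rests on one laboratory's work, we will seed wild-type blasts at 0.5, 1, 2, 3 and 5 × 10⁶/mL in 96-well plates. We will stain for VISTA before reseeding, at 24 hours and at the endpoint, with knockout cells defining background. The lowest density preserving both staining and viability will be adopted.

2. **Culture.** Both genotypes will return to that density after every wash or split. This is the essential change. At the default threshold, the maximum volume in mL is the live count divided by 3 × 10⁶, so 18 million cells receive no more than 6 mL. We will start with 200 µL per well.

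3. **Feeding.** We will monitor viability and medium color and replace part of the medium as needed, leaving the volume unchanged. The well volume and feeding scheme are practical suggestions that calibration will also check.

4. **Restimulation.** Density will remain high and equal across genotypes. Since loss can begin within hours, any unavoidable dilution will come immediately before a short assay.

5. **Eligibility.** Untreated parallel wells will be stained at the start and end of restimulation. A run will enter the primary analysis only if wild-type VISTA staining clearly exceeds knockout background. This decision will precede inspection of granzyme B.

6. **Estimation.** We will report the genotype difference in median granzyme B fluorescence with a confidence interval, using the mouse as the experimental unit. Seeding densities, viability and VISTA staining will accompany the estimate.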